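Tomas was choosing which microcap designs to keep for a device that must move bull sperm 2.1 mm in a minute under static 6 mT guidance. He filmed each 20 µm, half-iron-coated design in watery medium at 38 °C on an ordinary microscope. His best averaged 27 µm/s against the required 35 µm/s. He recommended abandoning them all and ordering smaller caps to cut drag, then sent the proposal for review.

The rejection is premature because these are field-free speeds. A steering field can increase distance per beat without changing frequency, probably because restraining head yaw changes the tail's waveform. Multiplying by 1.6 gives about 43 µm/s, so his best design may already pass. That factor is only lightly supported. Before ordering anything, Tomas should follow the same swimmers with 6 mT off and on, check that empty caps do not drift, and judge each design by its field-on progress toward the destination.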